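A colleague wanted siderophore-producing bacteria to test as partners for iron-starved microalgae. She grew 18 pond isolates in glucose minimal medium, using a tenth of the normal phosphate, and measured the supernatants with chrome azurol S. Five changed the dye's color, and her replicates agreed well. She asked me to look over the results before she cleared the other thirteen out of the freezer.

She should keep all thirteen for now. A bacterium can test negative on glucose yet secrete plenty on succinate, or the reverse, and replication cannot reveal that. I recommended parallel cultures on the two substrates, plus a third if practical, with each isolate judged by its best result. Her phosphate cut protects the assay but may lower output as much as roughly threefold. She can check by including full-phosphate cultures, then diluting their supernatants and the uninoculated medium fivefold with water before adding dye.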